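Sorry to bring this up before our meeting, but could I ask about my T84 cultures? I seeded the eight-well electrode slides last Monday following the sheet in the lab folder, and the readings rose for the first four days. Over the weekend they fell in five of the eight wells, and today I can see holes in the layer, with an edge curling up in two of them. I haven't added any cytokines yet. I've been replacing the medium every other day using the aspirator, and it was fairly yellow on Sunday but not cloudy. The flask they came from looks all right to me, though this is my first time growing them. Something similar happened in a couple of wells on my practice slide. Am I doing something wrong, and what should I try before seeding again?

My best bet is that medium changes are nicking the layer, which is a common problem and easily fixed. T84 cells grip each other tightly, so a small tear can peel back a whole sheet. Your early rise suggests the seeding was fine.

Look at the holes under the microscope and compare them with your feeding times:

- Holes where the tip goes, or sudden drops at a feed, point to handling. Use a P200 instead of the aspirator, leave about 100 µL behind, and add warm medium slowly down the wall, one well at a time.
- A gradual decline with yellow medium suggests exhaustion, which probably contributed. Feed 400 µL daily near confluence, including weekends, if your wells hold that much.
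- Lifting despite gentle feeding suggests weak attachment. Coat with collagen I at about 5 to 10 µg/cm² for an hour, then rinse. Blisters beforehand are domes of transported fluid, so start experiments before they become widespread.

I'd make all three changes on the next slide and add cytokines once resistance plateaus. Don't use the torn wells for data, but practise feeding on the three intact ones. If peeling continues, try a fresh low-passage vial and test for mycoplasma. Bring the traces and some photos to our meeting.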